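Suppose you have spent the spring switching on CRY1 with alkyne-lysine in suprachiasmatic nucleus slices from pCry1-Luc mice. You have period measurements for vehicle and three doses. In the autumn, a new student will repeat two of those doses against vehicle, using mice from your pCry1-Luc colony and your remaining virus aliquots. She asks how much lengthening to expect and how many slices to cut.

When would your numbers mislead her? They could if she were changing reporter lines. PER2::Luc slices, in which a partner of CRY1 is a fusion protein, can show only about half the lengthening of pCry1-Luc slices. But look at her mice. They come from your colony, so PER2 is native in both experiments. She should expect what you measured. For two comparisons at 80% power, she takes your smaller effect and its SD, and cuts about 19 × (SD/effect)² + 1 slices per group, plus spares for your usual losses.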